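A protein engineered not to dimerize can ruin a pelleting assay by becoming insoluble on its own. Overexpressed in HEK293FT cells, the untagged SOD1 monomer F50E/G51E is about as detergent-insoluble by 48 hours as the strongly aggregating disease mutant A4V, while wild type barely pellets. Counting pelleted monomer as recruited therefore credits a co-expressed mutant with something that happens without it. Imaging gives no warning, because fluorescent fusions of the human monomer look soluble and wash out of permeabilized cells. Be alert whenever an interface mutant serves as your supposedly soluble partner or control.

Loss of dimerization is a likely cause, although the substitutions could instead make the protein sensitive to detergent extraction. One possible explanation for the imaging mismatch is that protein can become insoluble without forming visible inclusions. Another is that the tag changes its behavior.

1. Express your exact partner construct alone, beside wild type and an aggregating standard such as A4V, using your own cells, DNA dose, harvest time and detergent. Compare pellet-to-supernatant ratios over three repeats, and do not substitute imaging for this check. Read the partner's appearance in the pellet as induced insolubility only if its baseline is near wild type and rises with the mutant at matched total DNA.

2. If the baseline is high, first try lower expression. This may not work, so repeat the check.

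3. If you keep a partner with a high baseline, measure it with and without the mutant at 24 and 48 hours. Do not subtract a fixed background. Co-expressing human monomer and the G85R mutant lowers the insoluble amounts of both at 24 hours, yet both pellet at 48 hours.

4. Require independent evidence of association before calling such a partner recruited. One option is to express fluorescent fusions, treat cells with 0.1% saponin for 30 minutes before fixation, and look for partner retained in mutant inclusions. This is workable, but it agrees only partly with pelleting and is not known to measure recruitment better.

5. When imaging, express each fusion alone and swap the tags. Mouse G86R inclusions capture RFP-tagged human monomer but hold the YFP-tagged version only weakly. Treat tag-dependent results as inconclusive.

The high baseline occurs with both human and mouse F50E/G51E under transient overexpression. Only the human version looks soluble by imaging, since the mouse fusions form inclusions alone. Whether the high baseline extends to physiological expression, other cells or other engineered monomers is uncertain, so run the same check there. If your partner pellets well above wild type by itself, do not claim recruitment from the pellet alone.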